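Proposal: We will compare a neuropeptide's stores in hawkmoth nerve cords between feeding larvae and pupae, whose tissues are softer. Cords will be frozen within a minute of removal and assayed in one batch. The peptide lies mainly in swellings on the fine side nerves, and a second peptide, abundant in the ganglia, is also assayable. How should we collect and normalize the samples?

Review: Degradation is the usual objection, but such prompt freezing largely answers it. My concern is that the target sits in the part least likely to survive collection. Whenever recovery depends on position, totals read low and the sample overrepresents whatever is sturdy. Similarly, spinning a small batch of vesicles to remove free cargo can erase their signal, probably because few vesicles are recovered, and a working carrier looks useless.

I suspect pupal side nerves will snap more often, imitating release while the ganglionic peptide holds steady. In shore crab pericardial organs, losing the regions rich in ecdysis-triggering hormone can mimic about 95% depletion, and evenly distributed peptides miss it. A recovery control must share the target's location.

Map both peptides by double immunolabeling before choosing a reference. Cut the side nerves beyond their swellings, count the swellings before freezing, and exclude incomplete cords on anatomy alone, reporting exclusions by stage. Also compare complete and deliberately trimmed larval cords, which should show how large a false decline dissection could produce.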